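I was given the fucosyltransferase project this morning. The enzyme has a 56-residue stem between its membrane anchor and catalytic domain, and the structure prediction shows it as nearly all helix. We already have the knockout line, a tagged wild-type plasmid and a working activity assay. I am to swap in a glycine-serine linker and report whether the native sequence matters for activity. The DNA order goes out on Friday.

My instinct is to order 56 residues, but that would not preserve the spacing. Helices cover about 1.5 Å per residue and extended chains about 3.5 Å. An overlong tether could lose activity that one half its size would keep, and I would wrongly blame the sequence. A tiny one could fail too.

I will order 4, 30 and 56 residues, with 30 as my leading candidate, and compare activity per unit of enzyme with wild type. The best construct decides the answer, since a single full rescue makes the sequence dispensable in this assay.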